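A transcript reaches its usual level two hours after stimulation, despite a drug blocking protein synthesis, and a hasty reader decides that its induction needs no new protein. Yet it may have been suppressed at one hour and then recovered, probably helped by stress signals and missing repressors.

Fat in a larval fly's gut can deceive too. Disabling dynamin, a protein needed for its export, crowds the cells with droplets by six hours. By the next day they have largely gone, possibly because uptake fails as well. Each endpoint conceals an earlier difference.

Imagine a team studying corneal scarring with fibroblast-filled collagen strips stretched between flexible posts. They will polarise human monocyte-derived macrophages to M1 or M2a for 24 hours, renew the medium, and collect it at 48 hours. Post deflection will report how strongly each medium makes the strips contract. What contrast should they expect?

Once again, the opening phase goes unobserved. The counterpart of the suppressed transcript or the crowded gut is the M1 cytokine burst. In THP-1 cells it is discarded with the polarising medium, and if these macrophages keep similar time, the posts may show deceptively little contrast.

The team should compare cytokines in both days' media. If the distinguishing ones fade, earlier collection alone won't do, because the polarising agents would come along. They should recreate the measured 0–24 hour secretions from recombinant factors, verify that adding the agents reproduces the early medium's deflection, and then compare subsets with the agents left out.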